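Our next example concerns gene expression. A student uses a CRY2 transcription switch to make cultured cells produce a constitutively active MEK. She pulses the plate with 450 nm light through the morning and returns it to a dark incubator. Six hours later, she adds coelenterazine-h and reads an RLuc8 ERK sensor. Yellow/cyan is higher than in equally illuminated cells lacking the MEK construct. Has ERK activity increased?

Remember when blue light misleads us. Exposure near 440 nm during a recording can dim RLuc8 with coelenterazine-h and push the ratio upward for a couple of minutes. Now look at her timing. The lamp went off six hours before she added substrate, so that brief suppression cannot explain her reading. She can keep stimulating at 450 nm. She should subtract background, divide yellow by cyan, and compare replicate wells with her controls. A reproducible increase supports greater ERK activity, just as she would ordinarily conclude.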